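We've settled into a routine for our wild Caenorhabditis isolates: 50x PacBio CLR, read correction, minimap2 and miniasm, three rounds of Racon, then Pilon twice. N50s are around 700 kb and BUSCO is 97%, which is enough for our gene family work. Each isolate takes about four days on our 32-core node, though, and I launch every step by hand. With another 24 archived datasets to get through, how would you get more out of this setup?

I'd try dropping the separate read correction and put everything else into Snakemake. Minimap2 and miniasm were designed for raw long reads, and Racon supplies the consensus afterwards. Correction is probably your slowest step, which your file timestamps should confirm. Depending on the corrector and dataset, it can help miniasm modestly or fragment the assembly badly, so it may also be holding down your N50.

First rerun one finished isolate this way:

- Overlap the raw subreads with minimap2 -x ava-pb and assemble with miniasm.
- Run two rounds of Racon, remapping with -x map-pb each time. A third usually adds little.
- Run Pilon with --fix snps,indels --changes, which skips slow local reassembly. Keep the second round if it still repairs coding indels, since these can masquerade as pseudogenes.
- Compare assembly size, N50, BUSCO and Merqury QV with your existing result. Check copy numbers and intact reading frames in a few difficult gene families too, as BUSCO says little about tandem arrays.

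On the same isolate, try Flye with --pacbio-raw, followed by Pilon. It typically assembles a genome this size in hours, includes its own polishing, and may give longer contigs. I'd choose it if raw miniasm disappoints or your gene clusters are split across contigs. For outcrossing species, check for retained haplotigs, which inflate gene counts, and inspect anything purge_dups removes for real paralogues.

Drive the workflow from a sample sheet, with pinned software versions and declared threads and memory for each rule. Start with two isolates at 16 threads each, so that one uses the node while the other is in a serial step. Pilon is the likeliest memory bottleneck and can be split by contig. Use --keep-going and --rerun-incomplete so one bad dataset won't stall the batch, and mark overlap files as temporary to save disk.

Before launching, run seqkit stats on all 24 archives to catch missing cells or short reads. If you change methods, rerun the earlier isolates too, so pipeline differences don't look like gene gains and losses.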